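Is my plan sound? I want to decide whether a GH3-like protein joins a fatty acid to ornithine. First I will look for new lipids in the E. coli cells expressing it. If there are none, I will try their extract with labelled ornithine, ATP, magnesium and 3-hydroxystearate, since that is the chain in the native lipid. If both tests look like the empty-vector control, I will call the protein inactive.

The chain in a mature lipid need not give the best assay signal. With the GH3-like enzyme OlsH, hydroxy acid gives far less signal than palmitate, whether through enzyme preference, delivery or extraction. Your protein could be similar, so your plan has a gap.

Keep the extract step, because blank cells cannot exclude activity. Add separate palmitate reactions for both expression and control extracts, with the same ornithine, ATP and magnesium. Pursue a product from either acid. If neither yields one, check solubility, other substrates and a known active enzyme before declaring inactivity.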